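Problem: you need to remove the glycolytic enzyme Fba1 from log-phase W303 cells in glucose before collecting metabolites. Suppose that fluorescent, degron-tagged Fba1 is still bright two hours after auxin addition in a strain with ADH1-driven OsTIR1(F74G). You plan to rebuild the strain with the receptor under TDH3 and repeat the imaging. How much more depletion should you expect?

Receptor supply is already non-limiting with ADH1, so expect no improvement. Fba1 is extremely abundant and loses at most about half its protein in two hours, and TDH3 does not rescue it. Stronger expression can also increase degradation before induction, and with some targets it leaves a larger fraction behind.

Check the setup before rebuilding anything. Use one integrated receptor copy under the shortened ADH1 promoter (about 700 bp), a C-terminal mIAA7-mNeonGreen tag and 0.5 µM adamantyl-auxin. Vph1 makes a useful positive control, since this combination removes about 90% of it in 30 minutes.

If you want to test TDH3 anyway, image it beside ADH1 and no-receptor strains at 0, 30, 60 and 120 minutes. Subtract background and scale everything to the no-receptor strain. A dimmer endpoint points to limiting receptor only if the fractional fall from that strain's own start is greater too.

Keep ADH1 and treat the Fba1 samples as partial knockdowns. If the metabolite experiment requires near-complete removal, choose another way to eliminate the enzyme's activity.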